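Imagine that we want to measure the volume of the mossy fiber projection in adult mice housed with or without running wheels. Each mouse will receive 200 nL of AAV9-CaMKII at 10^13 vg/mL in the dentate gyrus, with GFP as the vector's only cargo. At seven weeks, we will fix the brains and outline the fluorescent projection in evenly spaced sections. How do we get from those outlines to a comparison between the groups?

Most people would sum the outlined areas and compare the groups directly, and that is right here. GFP fills the axons of transduced granule cells, so each section shows a cross-section of the labeled projection. A section with labeled area A represents a slab of volume A × d, where d is the distance between sampled sections. Adding the slabs gives V = d × ΣA.

For a difference in V to reflect housing, labeling must be comparable and must leave the circuit reasonably undisturbed. That second condition fails when this serotype, promoter and dose deliver GCaMP6s or jGCaMP8s, which cause generalized seizures. With GCaMP6s and no optical implant, they cluster at weeks 6–8, and one would use GCaMP6f or dilute fiftyfold.

The trigger, however, is a high dose of the particular indicator, rather than the virus alone. This vector carries only GFP, which causes no seizures in the dentate, so it calls for neither dilution nor EEG.

Inject the full dose, confirm similar injection coverage, and compare V between groups with one value per mouse.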